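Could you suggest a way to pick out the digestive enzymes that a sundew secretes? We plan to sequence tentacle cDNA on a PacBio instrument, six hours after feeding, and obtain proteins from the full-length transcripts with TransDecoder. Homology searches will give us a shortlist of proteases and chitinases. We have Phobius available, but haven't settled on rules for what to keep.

Your reads will show where each transcript begins, but the start of each protein will still be chosen by software. That matters whenever the next tool judges a feature by how near the front it lies, because an early boundary makes a terminal feature look internal.

If TransDecoder opens an ORF upstream of the real start codon, the signal peptide acquires a false leader, and Phobius can score it as a transmembrane helix. You would then reject a digestive enzyme as membrane-bound. The evidence comes from invertebrate transcriptomes, so for plant long reads this is a suspicion, but your selection rules can test it.

Put the whole shortlist through Phobius and keep the signal peptide calls. Among the rest, look for a helix starting within about 70 residues, treating that distance as a trial value. Cut each such protein back to the methionine nearest the helix on its upstream side, leaving it unresolved if there is none, and run Phobius again. Keep the edit if a signal peptide emerges, and check that plant homologs start at about the same place. Pool these flagged enzymes with the original positives before excluding any with remaining helices.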